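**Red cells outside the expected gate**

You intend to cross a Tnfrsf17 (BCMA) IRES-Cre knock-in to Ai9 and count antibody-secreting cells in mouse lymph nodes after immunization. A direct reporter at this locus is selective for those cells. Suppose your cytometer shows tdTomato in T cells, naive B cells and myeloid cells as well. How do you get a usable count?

Most people would first redo compensation or tighten the gate. Neither will help, because this driver activates Ai9 throughout the body. The direct reporter shows recent expression, whereas Cre leaves a permanent, inherited mark. A pulse of Tnfrsf17 transcription in 4-cell and early 8-cell embryos is the likely cause.

Establish the extent in the litter you have. Compare lymph node, liver, kidney and brain with tissues from Cre-negative littermates, and expect widespread red signal in the Cre carriers.

Do not pick a replacement driver from an adult atlas alone. Read its embryo RNA-seq stage by stage from oocyte through early post-implantation, because a blank record before implantation does not clear it. Then examine its first reporter litter across tissues regardless. For later work needing a permanent mark, the first thing to try is adult-induced CreERT2 with uninduced controls.

Your count needs only a label. Switch to the direct BCMA reporter, and stain for CD138 and TACI to confirm identity and include the many immature antibody-secreting cells that it misses.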